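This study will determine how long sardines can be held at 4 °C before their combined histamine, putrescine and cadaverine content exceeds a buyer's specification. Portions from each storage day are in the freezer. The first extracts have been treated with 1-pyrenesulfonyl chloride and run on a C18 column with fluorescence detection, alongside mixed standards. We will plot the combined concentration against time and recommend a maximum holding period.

The holding period depends on assigning every peak to the right amine. Linear amines give one peak each with this label, but histamine can give three with the same doubly labelled mass, probably isomers. Counting only one biases histamine if its share varies, and the last can be counted as cadaverine. Evidence for this pattern is limited, so we will establish it on our own column before fitting any storage curve.

1. We will label at about pH 9.6 and 60 °C for 15 minutes with a few hundredfold excess of reagent, then quench with proline. The pH must stay below 10 to preserve signal.

2. We will excite at 350 nm and detect near 486 nm, where products with several pyrenes, including histamine's, emit as excimers.

3. Each amine will be run alone at several concentrations against a reagent blank. We will search the entire gradient, since two histamine peaks may come several minutes before putrescine. Accepted peaks must grow with concentration and show excimer emission. If mass spectrometry is available, m/z near 640 will confirm protonated, doubly labelled histamine, whereas a missing label subtracts 264.

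4. We will adjust the gradient until cadaverine and the histamine peak just after it reach a resolution of at least 1.5, then rerun the first extracts if necessary.

5. The histamine response will be the sum of all its confirmed areas in every standard and sample.

6. We will compare calibration slopes in spiked sardine and pure standards, because the matrix can make results severalfold low and a 1,7-diaminoheptane internal standard cannot be trusted to correct this. If slopes differ, we will use standard addition before extraction, with concentration equal to intercept divided by slope.

7. Independent spikes will measure recovery, since roughly a third of the histamine may still go unaccounted for.

Only then will we total the three concentrations and estimate when they cross the specification, reporting recovery alongside that estimate.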